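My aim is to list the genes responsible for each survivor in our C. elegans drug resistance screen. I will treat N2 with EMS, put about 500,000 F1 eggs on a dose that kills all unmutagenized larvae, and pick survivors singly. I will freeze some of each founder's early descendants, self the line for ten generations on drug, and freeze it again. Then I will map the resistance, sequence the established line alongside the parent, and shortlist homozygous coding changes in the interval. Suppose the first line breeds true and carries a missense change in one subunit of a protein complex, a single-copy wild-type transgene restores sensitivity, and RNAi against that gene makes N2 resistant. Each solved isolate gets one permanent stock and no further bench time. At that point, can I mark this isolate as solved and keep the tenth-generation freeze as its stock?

The evidence on the established line is strong. EMS leaves many linked mutations, but a bystander would not explain rescue by this particular gene, and a single-copy transgene makes an overexpression artifact unlikely. RNAi independently shows that reducing the gene's function can give resistance. I am comfortable that this change matters in generation ten.

My list, though, is meant to explain each survivor, and this survivor was an F1. It would have been heterozygous for its new mutations, so it lived through a lethal dose with one wild-type copy of the gene. That is possible if half a dose protects, or if the altered subunit poisons the complex. Yet adding wild-type sequence to my homozygous line restores sensitivity. With the transgene homozygous, that animal has two mutant and two wild-type copies, the same ratio as the founder. Why did the founder live if the rescued animal dies?

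Absolute dosage could explain it, since the founder had one working copy and the rescued animal would have two. Heterozygotes might also survive only occasionally, which could be enough among 500,000 eggs. But the founder could instead have survived through another, dominant mutation. Ten generations on drug select for growth and fertility as well as survival. If that mutation protected the worm while making it sick, or was lethal when homozygous, it could have been lost once my missense allele became homozygous and took over. Mapping, rescue and RNAi would all come out as described, while my list and permanent stock both lacked the gene that saved the founder.

That history needs two resistance mutations in one animal, so I think dosage or partial dominance is more likely. Still, closing the isolate would make any error permanent, and one cross tests the point.

I will leave it open and keep the early freeze while I cross the line to N2 mothers and test heterozygous eggs at the screening dose. If they survive appreciably, I will mark it solved and keep generation ten. Otherwise, the early descendants need sequencing.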